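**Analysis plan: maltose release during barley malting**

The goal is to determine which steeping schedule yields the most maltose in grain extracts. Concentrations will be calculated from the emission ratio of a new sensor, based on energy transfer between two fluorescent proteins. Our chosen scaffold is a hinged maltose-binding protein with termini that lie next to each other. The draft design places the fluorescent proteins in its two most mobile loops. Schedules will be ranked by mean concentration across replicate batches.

The ranking requires a sensor that resolves differences between batches, so sensor selection will precede all grain measurements. Loop movement alone cannot guide that selection, because energy transfer also depends on fluorophore orientation. In the ADP-binding protein ParM, fusions to adjacent termini produce a modest working signal and more bacterial screening candidates than insertions in two loops closing by about 20 Å. Our scaffold could favor either design, and omitting the termini would risk losing the more useful sensor.

We will prepare terminal and loop libraries with identical fluorophore pairs and read equal numbers of desalted lysates, with and without maltose, at one pH. Hits must show repeatable, opposing changes in donor and acceptor emission. Purified hits will be retested beside a nonbinding mutant, and any response from that mutant will halt selection until the assay is corrected.

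Insertions will advance if they respond better. Otherwise, terminal fusions will advance to linker optimization. We will titrate the chosen sensor with maltose, competing sugars and mixtures, recalibrate it in grain extract, and rank the schedules using that calibration.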